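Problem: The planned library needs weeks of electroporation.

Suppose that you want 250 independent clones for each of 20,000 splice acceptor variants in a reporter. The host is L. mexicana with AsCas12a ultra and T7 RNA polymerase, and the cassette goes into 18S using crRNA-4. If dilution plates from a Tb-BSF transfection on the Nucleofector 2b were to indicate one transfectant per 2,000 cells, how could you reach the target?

Even with Cas12a cutting, yield in these cells depends heavily on the electroporation protocol. The Lonza Basic Parasite kit procedure gives about 20-fold more than Tb-BSF, up to roughly 1%.

Remedy: Adopt its reagent, cuvette and volume together. Combine 10⁸ cells in 100 µL of reagent with 20 µL of water holding 10 µg of linear donor and 10 µg of T7-driven crRNA-4 template. Pulse once using X-001.

Five million clones then take about 5 × 10⁸ cells instead of 10¹⁰. Measure one cuvette's yield by immediate limiting dilution, and run enough to total five million, which is five at 1%.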